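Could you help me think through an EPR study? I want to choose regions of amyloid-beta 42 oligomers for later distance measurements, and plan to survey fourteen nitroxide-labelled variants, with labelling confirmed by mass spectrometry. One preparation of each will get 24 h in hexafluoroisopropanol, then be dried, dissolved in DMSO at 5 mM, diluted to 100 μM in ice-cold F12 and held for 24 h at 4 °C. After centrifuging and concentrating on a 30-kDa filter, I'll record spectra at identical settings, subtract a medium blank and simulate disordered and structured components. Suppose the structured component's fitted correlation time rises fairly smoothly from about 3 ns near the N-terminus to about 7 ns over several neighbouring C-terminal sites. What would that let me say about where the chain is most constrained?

Let's first compare the clocks. A 50 to 150 kDa oligomer tumbles in roughly 20 to 60 ns, well slower than our 3 to 7 ns. Since the rates approximately add, tumbling compresses the differences somewhat but preserves their order. We are mostly seeing local motion, within the range where ordinary X-band spectra are sensitive.

Next, we have one preparation per site, so could we be plotting batch variation? Changing the oligomer fraction mainly changes the component weights. Even doubling tumbling time from 30 to 60 ns only moves a 7 ns reading to roughly 8 ns. Batches would need substantially different internal packing, coincidentally arranged in sequence order, to produce our smooth, more than twofold rise. That is unlikely, although any single site could be off.

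We should also weigh coupling between labels, since every chain carries one. Dipolar broadening is roughly 2 gauss at 2 nm and approaches 20 gauss at 1 nm, so close neighbours could inflate a fitted correlation time. However, creating the trend that way would require C-terminal labels to cluster, which points to the same packed region. It limits how literally we take 7 ns more than it affects our choice of sites.

We can therefore say that, within the structured population, the C-terminal stretch is the most constrained region sampled, with mobility increasing towards the N-terminus. That does not identify a fold or rank neighbouring residues. We should prioritise those C-terminal sites for distance measurements, keep an N-terminal site for comparison, and dilute with unlabelled peptide when we want distances within one chain.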